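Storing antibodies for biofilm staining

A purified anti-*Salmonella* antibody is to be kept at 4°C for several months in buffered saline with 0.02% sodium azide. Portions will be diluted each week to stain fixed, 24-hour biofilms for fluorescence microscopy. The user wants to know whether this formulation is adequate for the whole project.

The formulation is adequate. Preservative doses fall short when the aim is to arrest metabolism in a living, established biofilm, which for *Salmonella* can take about 6% azide for 2 hours, with removal and salt controls. Here azide only prevents growth in a refrigerated reagent, and the biofilms are already fixed. No titration is needed. Add 10 µL of 2% (w/v) azide to 990 µL of antibody, label the tube, and keep waste away from acids and drains. Store the stock at 0.02% and stain as usual.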